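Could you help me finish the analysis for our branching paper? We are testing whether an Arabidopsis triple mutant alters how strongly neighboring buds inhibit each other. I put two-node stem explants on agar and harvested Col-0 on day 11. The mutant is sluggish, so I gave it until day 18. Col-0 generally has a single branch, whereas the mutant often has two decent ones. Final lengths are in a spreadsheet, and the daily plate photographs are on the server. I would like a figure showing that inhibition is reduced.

Measure the photographs before committing to that claim. During those 18 days, one branch could have suppressed its neighbor, stopped, and then been caught up. Two decent branches support weak inhibition only if they grew at the same time. The extra week also does not guarantee a matched stage, since activation time and growth duration can vary independently.

First, plot top bud length against bottom bud length for every explant, connecting consecutive days. Classify the paths as simultaneous (along the diagonal), dominant (along an axis), or sequential (along an axis, then turning sharply toward the diagonal). Make the frequencies of these classes your main figure.

Second, check on length-versus-time curves whether late buds started just as their partners slowed. That would fit strong inhibition followed by release.

Third, calculate the daily relative growth index, longer length divided by combined length, for explants with a bud that exceeded about 2.5 mm/day. A peak followed by a decline reveals catch-up.

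Finally, report the percentage of active explants, lag, and maximum growth rate separately. Keep your claim if the mutant's paired branches grew together.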